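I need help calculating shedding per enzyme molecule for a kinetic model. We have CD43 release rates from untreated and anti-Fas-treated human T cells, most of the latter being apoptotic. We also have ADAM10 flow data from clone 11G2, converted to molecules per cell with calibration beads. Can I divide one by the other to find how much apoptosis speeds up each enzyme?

Replace the denominator first, or you could greatly inflate the speedup. Apoptotic T cells barely bind 11G2 despite increased shedding, probably because exposed phosphatidylserine pulls its epitope toward the membrane. Beads cannot correct that.

Sort intact annexin V-positive and annexin V-negative cells, surface-biotinylate equal numbers on ice, and quantify streptavidin-captured mature ADAM10 on a denaturing blot. For matching populations, divide the fold change in GI254023X-sensitive CD43 release per cell by the fold change on that blot. With 11G2 alone, both abundance and activity per molecule remain undetermined.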